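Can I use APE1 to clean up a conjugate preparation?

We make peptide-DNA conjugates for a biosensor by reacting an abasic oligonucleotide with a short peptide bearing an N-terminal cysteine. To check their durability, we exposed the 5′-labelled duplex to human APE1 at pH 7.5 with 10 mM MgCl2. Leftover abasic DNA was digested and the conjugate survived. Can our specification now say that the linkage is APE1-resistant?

You can claim survival in that buffer, which may make it useful for cleanup. General resistance is a different claim. Your chemistry produces a thiazolidine, and APE1 can incise these when magnesium is scarce, although even micromolar amounts do little under your conditions.

Challenge the conjugate at pH 6.8 in 30 mM HEPES-NaOH containing just 0.1 mM MgCl2, plus 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. The magnesium is the critical change, so account for any chelator. Keep your original buffer alongside.

Bracket 20 nM APE1, roughly where the rate should level off, and go up to about 600 nM. Follow the reaction at 30°C for 40 minutes or longer, because even saturating enzyme needs tens of minutes.

Compare conjugate band loss with tubes lacking enzyme or containing 10 mM EDTA instead of magnesium, as the linkage also reverses unaided. Finally, label the 3′ end: cleavage of the conjugate itself releases a peptide-carrying fragment that migrates behind the unconjugated product.

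Evidence across peptides is thin, so test each design and list the conditions in your specification.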